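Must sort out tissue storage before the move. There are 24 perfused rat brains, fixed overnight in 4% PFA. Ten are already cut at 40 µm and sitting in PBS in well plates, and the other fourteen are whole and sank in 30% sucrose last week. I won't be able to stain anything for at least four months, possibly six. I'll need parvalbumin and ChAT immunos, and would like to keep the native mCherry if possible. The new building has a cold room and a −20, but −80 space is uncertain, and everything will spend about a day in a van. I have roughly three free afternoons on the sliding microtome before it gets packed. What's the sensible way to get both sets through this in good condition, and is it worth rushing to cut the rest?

Put the sections in cryoprotectant at −20, and yes, cut the rest if you can. Sections keep for years this way and tolerate a day in transit. Parvalbumin and ChAT should stain well, and mCherry usually survives.

1. Make cryoprotectant with 30% ethylene glycol and 25% glycerol by volume in 0.05 M phosphate buffer. A liter should cover everything.
2. Transfer the ten cut brains first, since plain PBS grows microbes. Use screw-cap tubes, because plates spill and dry out, and allow a few hours at 4 °C before freezing.
3. Cut the others at 40 µm, most important first, collecting one-in-six series straight into cryoprotectant. Five per afternoon is realistic if you block down to the regions you need.
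4. Equilibrate any uncut brains in cryoprotectant for several days at 4 °C, then store at −20. Before cutting, return them to 30% sucrose for several days with changes, or they won't freeze properly. If −80 space is confirmed, freezing them whole and moving them on dry ice is also good.
5. Move the tubes upright and dark in a cooler with ice packs, using solvent-resistant labels.

Photograph one mCherry section now as a reference. When you resume, wash out the cryoprotectant thoroughly and recover any faded signal with an anti-RFP antibody.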